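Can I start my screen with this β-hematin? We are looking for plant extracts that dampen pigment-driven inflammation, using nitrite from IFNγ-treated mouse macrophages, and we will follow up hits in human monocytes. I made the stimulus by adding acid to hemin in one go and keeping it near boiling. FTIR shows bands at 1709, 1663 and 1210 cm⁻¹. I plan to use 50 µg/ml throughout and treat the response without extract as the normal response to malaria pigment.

Check crystal size first, because those bands appear at any size. Fast acidification and high heat favor clumped nanocrystals. At your dose, these can lift nitrite to around three times the IFNγ control, against twice for parasite-sized synthetic crystals. That doubles the increment you are trying to inhibit. The figures rest on one mouse line, so treat them as a guide.

I would prepare a new stock as follows.

1. Gently stir 500 mg hemin in 100 ml degassed 0.1 M NaOH for 30 minutes.
2. Still stirring, drip in propionic acid over 20 minutes until the pH is about 4.
3. Turn off the stirrer and keep the flask at 70°C for 18 hours.
4. Give the solid three washes of three hours in 0.1 M sodium bicarbonate, alternating with water. Follow with three rounds of methanol and water, then vacuum-dry over phosphorus pentoxide.
5. Confirm uniform 0.8–1.0 µm crystals by scanning electron microscopy. The (031) and (131) Cu Kα powder peaks should be about 0.3° wide at half maximum, allowing for instrument broadening. Widths near 0.8° signal nanocrystals. You need the images too, since oversized crystals also give sharp peaks. Remake any batch that fails.
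6. Test old and new stocks at 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ. At 24 hours, divide nitrite with both stimuli by nitrite with IFNγ only. Crystals alone should not raise it.

Don't rescale the old stock by surface area. Area probably contributes, but activity changes far less than size does.

Finally, run natural pigment beside the new stock at equal heme doses in both cell types, reading IL-1β in the monocytes. The natural, lipid-bearing material can be stronger than acid-precipitated hemozoin. Evidence for that is thin and lacks size measurements, so even your original stock could err in either direction.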